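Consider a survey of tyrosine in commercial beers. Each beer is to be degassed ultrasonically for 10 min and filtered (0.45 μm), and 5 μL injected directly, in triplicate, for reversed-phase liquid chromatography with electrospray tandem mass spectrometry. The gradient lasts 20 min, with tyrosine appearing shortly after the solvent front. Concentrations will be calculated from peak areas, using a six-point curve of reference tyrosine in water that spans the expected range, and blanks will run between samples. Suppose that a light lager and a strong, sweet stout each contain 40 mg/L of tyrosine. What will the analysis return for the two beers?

Calibration in water assumes that a given amount of tyrosine produces the same peak area in beer as in the standard. Degassing and filtration should lose little tyrosine at 40 mg/L, which is well below its solubility, but they also remove almost none of the dissolved matrix.

The main risk therefore lies in the electrospray source. Just after the solvent front, tyrosine emerges with or close behind salts, sugars, small dextrins, glycerol, organic acids and other amino acids. These compete for charge and droplet surface, and the nonvolatile material hinders the release of ions. A 5 μL injection contains 0.2 μg of tyrosine, against roughly 50 to 150 μg of dissolved solids for a light lager and perhaps 300 to 500 μg for a sweet stout, much of it poorly retained. Such loads can readily suppress the signal by tens of percent or more. Enhancement is possible, but much less likely under these conditions.

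Nothing in the procedure corrects this. Tandem mass spectrometry selects ions after they have formed, so a peak can look clean while being heavily suppressed. Triplicates repeat the same bias, blanks check carryover, and an excellent calibration line describes only the response in water. Nor will the error cancel between the beers, because their matrices differ so much.

Both beers will most likely read below 40 mg/L, with the stout substantially lower, falsely suggesting that it contains less tyrosine than the lager. The exact shortfalls require measurement. Adding isotope-labelled tyrosine, preferably carbon-13 labelled, to samples and standards and calibrating on area ratios should return both to about 40 mg/L. Standard addition to each beer is an alternative. Diluting roughly fiftyfold to a hundredfold should also reduce suppression greatly while leaving ample signal, with agreement between successive dilutions serving as a check.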